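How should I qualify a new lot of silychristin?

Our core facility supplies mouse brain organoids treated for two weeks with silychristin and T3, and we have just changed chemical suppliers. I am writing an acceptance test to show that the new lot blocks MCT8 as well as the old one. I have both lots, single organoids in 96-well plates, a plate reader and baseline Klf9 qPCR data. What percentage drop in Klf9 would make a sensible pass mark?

I would not set one, because you could fail a perfectly good lot. In human brain organoids, chronic silychristin plus T3 can leave KLF9 higher than T3 alone does. Deiodinase inhibition can too, so a rise would not certify your lot either.

Use your plate reader for a T3 ELISA. Run vehicle, 20 nM T3 alone, T3 with each lot at 100 µM, and T3 in wells without tissue. Give the inhibitor a day's head start. After two weeks, replace all the medium and sample it 48 hours later.

Divide the T3 in organoid wells by that in tissue-free wells and subtract the result from one. Pass the new lot if both lots clearly and comparably reduce this depleted fraction without shrinkage or extra apoptosis.

To check the mechanism, send medium from pooled cultures for LC-MS/MS of 3,3′-T2 and 3′-T1, including a 30 µM iopanoic acid plus T3 control. Transport blockade should leave T2 / (T2 + T1) roughly unchanged, while deiodinase blockade should raise it.

These patterns have only limited support, from human cultures, so pilot them in mouse organoids before fixing a pass mark.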